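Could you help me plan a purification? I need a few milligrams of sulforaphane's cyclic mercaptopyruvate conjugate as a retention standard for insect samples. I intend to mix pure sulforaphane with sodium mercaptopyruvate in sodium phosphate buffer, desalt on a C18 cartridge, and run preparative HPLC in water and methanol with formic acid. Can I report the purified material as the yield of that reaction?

Yes. The origin of this compound becomes uncertain in material such as flea beetle feces, where a 4-amino analogue carrying the cysteine nitrogen partly turns into it during purification. Your reaction starts from mercaptopyruvate, and neither the mixture nor the solvents contain cysteine or ammonia to supply that amino group. There is therefore no amino analogue to inflate your yield. Run the cartridge and column as planned, dry the product, and confirm its identity and purity by LC-MS and NMR. Then weigh it and report the isolated yield as usual.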